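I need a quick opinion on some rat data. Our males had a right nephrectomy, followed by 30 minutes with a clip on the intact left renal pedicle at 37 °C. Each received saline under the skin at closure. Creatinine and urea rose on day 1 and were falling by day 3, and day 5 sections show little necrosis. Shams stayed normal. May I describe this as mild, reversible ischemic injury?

You may. Saline causes trouble when it is flushed through the kidney. At either 4 or 15 °C, it can produce worse, longer-lasting injury than brief warm clamping, while preservation solution does less harm, particularly at 4 °C. Your saline went under the skin and the kidneys stayed full of blood, so that problem does not arise. Report mild, reversible injury as usual. Findings vary between laboratories, so check the description against your own controls by plotting each rat's time course beside the shams and scoring the sections blind.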